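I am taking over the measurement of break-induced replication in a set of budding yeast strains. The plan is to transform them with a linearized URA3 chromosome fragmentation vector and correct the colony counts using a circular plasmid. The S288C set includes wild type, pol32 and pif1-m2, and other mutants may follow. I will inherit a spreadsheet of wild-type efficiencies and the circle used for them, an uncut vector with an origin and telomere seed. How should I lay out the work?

I need to settle the denominator first. The inherited circle works in wild type and pol32, but it can give no transformants in pif1-m2, even with nothing to repair. Those cells do yield transformants with pRS416 and with the linearized vector. A control count of zero leaves efficiency undefined, and a depressed count makes repair look better than it is.

First, I'll prepare pRS416 for the whole set. It is centromeric, has no seed and carries URA3, so selection stays the same.

Second, I'll linearize the fragmentation vector, confirm the digest and measure both DNA concentrations.

Third, I'll make competent cells of each strain and transform parallel aliquots with 100 ng of linearized vector or 100 ng of pRS416, plating on medium without uracil.

Fourth, I'll count colonies, correct for the fraction plated, and divide vector transformants by pRS416 transformants. Dividing each mutant's efficiency by the wild-type efficiency gives its relative value.

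Fifth, I'll take that wild-type efficiency only from my own new series. Wild type comes out differently with the two controls, probably because pRS416 transforms more efficiently. A larger denominator lowers every ratio, so setting new mutant values against the spreadsheet could create or exaggerate a defect. I'll label every value with its control and never pool the two kinds.

Sixth, I'll check before relying on the old circle with another PIF1 allele, telomere mutant, seed or background, since the failure is known for one vector and one allele in S288C. That means transforming wild type and mutant with equal amounts of each circle separately, then comparing their ratios of seed-bearing to seed-free colonies. A much lower ratio in the mutant tells me the old circle is handicapped there.

The inherited circle can stay in service for separate comparisons of wild type with pol32. This set contains pif1-m2, so every strain goes on pRS416 from the first day.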